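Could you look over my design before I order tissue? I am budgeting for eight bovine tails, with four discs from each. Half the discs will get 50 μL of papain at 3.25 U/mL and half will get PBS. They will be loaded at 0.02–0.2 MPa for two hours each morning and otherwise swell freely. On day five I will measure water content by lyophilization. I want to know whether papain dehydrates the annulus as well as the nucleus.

The standard analysis subtracts PBS from papain, but that cannot tell a treated disc that lost water from a control that gained it. With your protocol, control outer annulus can swell while papain-treated annulus remains near fresh.

Other labs' results are not uniform, so first compare fresh and PBS-cultured outer annulus in about five tails. That will also show whether eight is enough.

For the main run, randomize each tail's discs as one day 0, one PBS and two papain. Wash them identically and dissect the day 0 disc straight away, uninjected and unloaded. Take the others down after overnight recovery.

Immediately weigh about 50 mg each of outer annulus, inner annulus and nucleus, dry to constant mass, and calculate 100 × (wet − dry)/wet. Compare all three groups by region, with tail as a blocking factor and adjusted intervals. Verify digestion through tissue and medium glycosaminoglycan, since nucleus water may hardly change.

Show both comparisons in your figure, and claim water loss from the fresh state only where papain is below day 0.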